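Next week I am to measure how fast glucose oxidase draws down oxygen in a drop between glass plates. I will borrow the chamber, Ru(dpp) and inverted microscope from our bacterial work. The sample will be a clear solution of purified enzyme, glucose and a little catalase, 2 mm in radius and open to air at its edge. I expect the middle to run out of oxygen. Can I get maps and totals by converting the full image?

An oxygen-depleted middle in this chamber reminds me of dense E. coli drops, where stopped cells crowd into a core that looks dim and so reads as oxygenated. That problem needs cells, however. My enzymes are dissolved and the liquid is clear, so there is nothing to form such a core. As oxygen disappears, the centre will simply brighten, and I can take that at face value.

I need an ordinary calibration at the same depth, temperature, dye concentration and camera settings. A sealed reaction mixture with excess glucose, run to oxygen exhaustion, supplies the zero-oxygen intensity I₀. An air-equilibrated mixture lacking glucose supplies I_air. After background subtraction and flat-field correction, each intensity I gives c = c_sat·(I₀/I − 1)/(I₀/I_air − 1), where c_sat is the air-saturated concentration.

Summing concentration times the volume under each pixel gives the total. The early slope at the centre gives the consumption rate before resupply from the edge matters. I will convert the full drop in every frame, centre included.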